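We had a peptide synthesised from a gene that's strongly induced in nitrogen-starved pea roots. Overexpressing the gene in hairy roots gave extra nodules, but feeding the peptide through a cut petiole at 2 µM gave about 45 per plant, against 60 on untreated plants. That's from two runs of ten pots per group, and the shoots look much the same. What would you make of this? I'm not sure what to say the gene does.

I'd say that the gene is induced by nitrogen starvation and increases nodulation when overexpressed, so it probably promotes nodulation. The feeding result doesn't overturn that, because untreated plants don't control for the procedure.

- Wounding or solvent is the likeliest cause of the drop. Compare uncut plants with plants fed vehicle, scrambled peptide or peptide. If vehicle also gives about 45, blame the procedure.
- The route or dose may be wrong. In Medicago, a CEP peptide given to the shoot can promote nodulation at nanomolar doses but inhibit it at micromolar ones. Pea may differ, so try tenfold steps from 1 pM up to your 2 µM on petioles, and 0.01 to 2 µM on roots, starting two days before inoculation.
- The synthetic peptide may differ from the native one in length or modifications, such as proline hydroxylation. Test variants if root application also fails.

If only the peptide lowers counts, take the inhibition seriously, but check the lower doses before calling it the normal function. Knockdown or CRISPR in hairy roots would best test the gene's normal role.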